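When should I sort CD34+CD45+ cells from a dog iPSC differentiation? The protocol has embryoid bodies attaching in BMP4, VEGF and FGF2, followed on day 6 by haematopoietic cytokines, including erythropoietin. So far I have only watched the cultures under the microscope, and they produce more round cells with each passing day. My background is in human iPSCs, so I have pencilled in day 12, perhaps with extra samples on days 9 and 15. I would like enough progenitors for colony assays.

Move the sort to day 7, with day 6 as your alternative. All three of your dates could miss the population. In this system, CD34+ endothelial-like cells build up on days 3–5, and double positives are most evident on days 6–7, when round cells start detaching. They can disappear by day 9. Floating cells keep multiplying afterwards but become mostly erythroid, so a fuller well is a poor guide. Do not wait for the new cytokines to act, because progenitors are already emerging when you add them.

1. Count embryoid body plating as day 0 and aggregation as day −1.
2. If possible, run a pilot with CD34/CD45 staining every day from day 5 to day 9, testing floating and adherent cells separately. Choose the day by yield, which is viable cells per well multiplied by the double-positive fraction.
3. If you have only one sorter booking, stagger platings to give cultures at days 6, 7 and 8. Expect the harvest to fall about a day after the first round cells.
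4. Keep the floating cells at the day 6 medium change. At harvest, pool floating cells with the gently dissociated adherent layer unless your pilot argues otherwise. Both are untested precautions against losing emerging cells.
5. Sort live, single cells carrying both markers. CD34 alone admits endothelial-like cells, and CD45 alone admits more differentiated blood cells.
6. If numbers are low, set up more wells and keep the same harvest day.
7. Plate some cells in methylcellulose and score them after 14 days. Expect mainly small erythroid colonies, with some macrophage and mixed ones. Call the cells primitive-like progenitors, as these markers do not prove definitive stem cell identity.

The evidence for this window is narrow, and sorted yields are not established. Confirm it in your line, and map it afresh for stromal co-culture, erythropoietin-free medium, or Wnt activation with Activin inhibition.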